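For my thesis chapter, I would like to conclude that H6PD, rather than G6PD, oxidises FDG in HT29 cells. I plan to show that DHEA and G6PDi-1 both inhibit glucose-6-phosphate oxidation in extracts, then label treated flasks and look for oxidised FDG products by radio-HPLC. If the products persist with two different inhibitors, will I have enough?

I won't. Both drugs can inhibit in extracts yet boost FDG uptake and the oxidised share in living HT29 cells, so persistence cannot exclude G6PD. Indeed, without drugs, silencing G6PD shrinks that share by roughly two thirds, while silencing H6PD achieves little.

Results vary by lab, so I'll check each drug's direction against vehicle in my own labelled flasks. For the chapter's conclusion, I'll silence each enzyme separately beside a non-targeting control, confirm by immunoblot, and credit whichever enzyme's loss lowers the share.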